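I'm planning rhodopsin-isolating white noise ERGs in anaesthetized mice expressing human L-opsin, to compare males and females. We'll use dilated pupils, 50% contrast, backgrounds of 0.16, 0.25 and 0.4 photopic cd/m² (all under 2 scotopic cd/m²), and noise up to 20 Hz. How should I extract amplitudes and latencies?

Measuring named peaks across backgrounds works only while the waveform keeps its identity, since a reversed peak gets scored as a trough. These mice can give a large, inverted cone-like response at about 2.5 to 10 photopic cd/m². Findings differ among labs, so anyone working there should check polarity and report such levels separately. Your brightest background, however, is below the transition, in the range that gives the normal rod shape.

Use an ordinary trough-then-peak search, with the first 6 ms as baseline. Measure N1, near 32 ms, from baseline, and P1, near 60 ms, from N1. Measure the late trough, at 105 to 140 ms, from baseline too, and take all latencies from zero lag.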